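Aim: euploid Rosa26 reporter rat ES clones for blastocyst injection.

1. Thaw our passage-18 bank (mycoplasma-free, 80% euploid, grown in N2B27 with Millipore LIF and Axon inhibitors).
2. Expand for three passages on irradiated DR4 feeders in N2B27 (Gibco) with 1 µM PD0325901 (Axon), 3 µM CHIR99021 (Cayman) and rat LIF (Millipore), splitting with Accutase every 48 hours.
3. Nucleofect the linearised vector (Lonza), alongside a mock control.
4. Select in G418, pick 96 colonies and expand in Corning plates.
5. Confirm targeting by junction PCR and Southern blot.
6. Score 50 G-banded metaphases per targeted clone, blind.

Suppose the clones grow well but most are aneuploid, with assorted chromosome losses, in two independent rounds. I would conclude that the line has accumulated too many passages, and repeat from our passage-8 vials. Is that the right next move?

Extended culture can make rat ES cells aneuploid, but the passage-18 bank was 80% euploid. If cloning simply sampled that population, roughly one clone in five should be abnormal. An existing variant with a growth advantage could take over, but it would tend to give a recurring karyotype, often a gain. Assorted losses in two independent rounds point more towards errors arising after the thaw.

Overspread metaphases can mimic random chromosome loss, although this would have to be severe to misclassify most clones at 50 spreads each. Nucleofection, G418 and clonal expansion add stress and further divisions, so they may contribute, but these routine steps ordinarily leave a useful share of euploid clones. Mycoplasma is unlikely given the clean bank, and irradiated mouse feeders should supply few metaphases, which banding would distinguish anyway.

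One stated difference separates the medium that produced the healthy bank from the present one. The bank was grown with Axon inhibitors, whereas the CHIR99021 now comes from Cayman. The molecule is nominally identical, but preparations can differ in salt form, impurities and effective concentration. Rat ES cells are sensitive to the degree of GSK3 inhibition, and GSK3 also helps regulate spindle microtubules and chromosome alignment. A stronger effective dose or an active impurity could therefore increase missegregation while colonies still grow well. The mock control shares this medium and cannot expose the problem. Passage-8 cells would enter the same conditions, so valuable early vials could be spent reproducing the failure.

Returning to passage 8 is therefore premature. First split a passage-18 thaw between Axon and Cayman CHIR99021 at 3 µM, keeping everything else identical, and compare karyotypes at the start and after a culture period matching the targeting workflow. If only the Axon culture stays euploid, repeat the targeting with that material. It is fairly likely that conditions after thawing matter more than passage number, while the supplier change remains the leading but unproven suspect.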